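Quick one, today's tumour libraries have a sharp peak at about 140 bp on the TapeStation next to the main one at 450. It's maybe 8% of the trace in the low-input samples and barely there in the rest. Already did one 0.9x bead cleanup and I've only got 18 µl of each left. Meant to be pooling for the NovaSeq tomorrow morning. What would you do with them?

That's almost certainly adapter dimer, and I'd give the affected libraries one more cleanup at 0.8x today. If the 8% is by mass, it's over 20% of the molecules, and dimers cluster preferentially on the NovaSeq.

- Bring each library to 50 µl with 10 mM Tris, add 40 µl of well-mixed, room-temperature beads and bind for 5 minutes.

- Wash twice with fresh 80% ethanol, dry briefly without letting the pellet crack, and elute in 17 to 20 µl. Keep the supernatants until you've confirmed recovery.

- Recheck on Qubit and a high-sensitivity tape, aiming for under about 0.5% dimer, and pool using the new values.

Expect to lose roughly 20 to 30% of the library, so check first that you can afford it. If any are too scarce, pool the affected ones by the molarity of their 450 bp peaks and clean that pool instead. It recovers better, although you can't rebalance afterwards. The others can go in as they are if they're under the threshold.

If dimer persists, repeat 0.8x on the pool, or hold the worst samples for gel size selection. Avoid extra PCR before the dimer is gone, as it amplifies well. For the next low-input batch, dilute the adapter according to the kit's input guidance.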